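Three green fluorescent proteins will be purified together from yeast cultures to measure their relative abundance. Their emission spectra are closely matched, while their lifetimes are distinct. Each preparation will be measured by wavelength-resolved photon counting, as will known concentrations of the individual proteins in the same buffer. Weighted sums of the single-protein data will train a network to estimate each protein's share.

After summing background-corrected, concentration-scaled references, we will exclude a fixed set of weak, noisy channels and compute X(λ,t) = M(λ,t)/A(λ), where M is the count matrix and A is each channel's peak. Yeast preparations will receive identical masking and scaling.

This directs learning toward lifetimes. Under global scaling, slight spectral departures in real preparations could be mistaken for large abundance changes, even with near-perfect performance on simulated data. Since the benefit is not established for these proteins, we will evaluate both scalings on purified proteins combined in known ratios.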